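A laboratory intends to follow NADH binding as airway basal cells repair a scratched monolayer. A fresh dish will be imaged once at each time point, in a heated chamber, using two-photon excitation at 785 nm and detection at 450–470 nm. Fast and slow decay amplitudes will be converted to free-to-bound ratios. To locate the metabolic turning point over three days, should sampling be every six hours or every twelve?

Cumulative photodamage is the obvious objection to frequent sampling, but each dish is imaged only once.

More important is that a signal will be attributed to one constituent while the specimen rebuilds itself. When other constituents emit at the same wavelengths, their rise and fall becomes part of the curve. Even a purified protein can deceive in this way: light ascribed to a buried tryptophan may include emission, probably from ionized tyrosine, that makes it seem nearer the surface.

Airway basal cells are rich in keratin. In undifferentiated skin keratinocytes, keratin fluoresces in NADH's band, overlaps mitochondria, and contributes a 1.5 ns decay that a good biexponential fit treats as bound NADH. We should suspect this in airway cells too. If keratin increases during repair, the ratio could dip, and closer sampling would merely date a cytoskeletal change more precisely.

The interval should therefore be chosen after a pilot. Use 720–750 nm, since keratinocyte interference steepens from about 780 nm. Test wounded and intact cultures from 725 to 810 nm beside fibroblasts, where lengthening toward 1.5 ns confined to the airway cells would point to keratin. Add keratin 5 silencing with a non-targeting control if feasible, remembering that it may itself affect metabolism. Then collect amplitude-weighted lifetimes and keratin immunoblots every twelve hours, adding six-hour points around lifetime changes that keratin abundance does not track.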